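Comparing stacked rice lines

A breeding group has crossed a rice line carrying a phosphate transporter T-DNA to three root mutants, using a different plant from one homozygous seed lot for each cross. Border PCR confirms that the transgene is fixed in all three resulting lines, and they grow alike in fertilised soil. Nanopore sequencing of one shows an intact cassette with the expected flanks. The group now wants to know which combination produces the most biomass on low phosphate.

A homozygous PCR result establishes only that the insertion is present and the uninterrupted allele is absent. Chromosomes with very different neighbouring structures can give those same bands and coexist in one seed lot. Each cross may then fix a different version, whose effect might appear only under phosphate shortage. The sequenced line therefore cannot vouch for the other two.

Collect long reads from all three, using the generation that will be weighed, and assemble their loci separately. Because a duplication can outspan the reads, also divide windowed depth by the genome-wide median across several hundred kilobases on either side. Ratios near 1, 1.5 and 2 indicate no duplication, a heterozygous one and a homozygous one. Locate and orient any junctions with split reads.

Grow the original lot on low phosphate and look for distinct classes of plants. If a variant turns up, genotype individuals by breakpoint PCR and test whether biomass follows it. Confirm the best combination with an independent transformation event. How often relatives differ is unknown, so label unsequenced flanks as undetermined.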